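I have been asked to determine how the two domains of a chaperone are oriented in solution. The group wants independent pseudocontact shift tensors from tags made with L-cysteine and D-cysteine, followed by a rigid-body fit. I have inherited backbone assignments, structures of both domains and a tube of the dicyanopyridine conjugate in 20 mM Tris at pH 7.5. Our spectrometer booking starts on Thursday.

My fit depends on properly bound metal, so I first need both nitriles converted in each sample. I would ordinarily try millimolar cysteine overnight, as in other cyanopyridine ligations, but in this salt-free buffer I could get no addition at all. Salt alone would probably get me only halfway.

I will bring each aliquot to 300 mM NaCl and 0.5 M of its cysteine enantiomer, with 10 mM TCEP, at pH 7.5. After 30 minutes at 25 °C, I will look for 335 Da above the untagged mass before lowering the salt.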